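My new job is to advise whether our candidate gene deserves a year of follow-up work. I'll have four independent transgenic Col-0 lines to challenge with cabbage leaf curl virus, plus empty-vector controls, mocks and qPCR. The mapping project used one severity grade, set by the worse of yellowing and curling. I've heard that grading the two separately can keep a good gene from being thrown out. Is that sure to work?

It is workable, but I can't call it certain, as it hasn't been shown to beat the combined grade head to head. What it addresses is a real problem. A resistance transgene can leave plants much greener, with roughly tenfold less viral DNA, and almost as curled as controls. Established curling would earn such a plant a 3 by itself, and I might advise dropping a functional gene.

My first infection will tell me which scale to use. I'll grade each symptom from 1 to 5 on about ten plants per line at days 10, 14 and 28, and measure viral DNA at days 8 and 14. If the symptoms track each other, the mapping grade stays. If they part, I'll keep both grades and test each against infected empty-vector plants by Mann–Whitney. Curled mocks would point to the transgene, and milder symptoms with unchanged load would suggest tolerance.

I'll recommend following up the gene as a resistance gene if independent lines carry less virus and improve in at least one symptom, whether or not they match the donor.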